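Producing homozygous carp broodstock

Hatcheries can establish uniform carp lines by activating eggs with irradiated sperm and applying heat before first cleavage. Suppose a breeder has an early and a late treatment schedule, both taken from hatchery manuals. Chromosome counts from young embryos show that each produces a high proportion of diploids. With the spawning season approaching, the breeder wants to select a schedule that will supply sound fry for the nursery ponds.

Chromosome doubling and heat tolerance must be assessed separately. An embryo may have the intended chromosome number and still be fatally injured, so the schedule with the most diploids need not give the healthiest fry.

Zebrafish illustrate the importance of stage. They tolerate heat best during about two minutes between pronuclear fusion and first prophase, around 18 minutes after fertilization at 28 °C. This interval lies between their two customary shock times. It is only a candidate stage for carp, whose timing and tolerance must be established directly.

Begin with synchronized eggs at a constant temperature. Fix untreated samples every two minutes through the first cycle, staining DNA, α-tubulin and γ-tubulin to identify the completion of fusion. Next, heat sibling batches at equally close intervals around that stage, and include both manual schedules. Repeat with several females.

For each batch, multiply the fraction stalling cleanly by the fraction of those developing normally and the fraction of those inflating swim bladders. Choose using this yield, then verify diploidy and the absence of paternal markers.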